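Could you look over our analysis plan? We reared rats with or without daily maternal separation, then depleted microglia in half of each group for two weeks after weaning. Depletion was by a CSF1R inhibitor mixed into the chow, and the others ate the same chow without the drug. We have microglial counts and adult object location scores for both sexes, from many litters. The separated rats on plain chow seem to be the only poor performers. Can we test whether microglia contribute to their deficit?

The natural first move is to test the interaction between rearing and depletion, and here that is the right one.

It can mislead when newborns receive clodronate liposomes by injection. Their controls undergo anesthesia and receive empty liposomes, which microglia engulf, so an apparent stress deficit might need that extra challenge. Saline and uninjected groups under both rearing conditions are then needed to find out. Your controls simply ate plain chow. They met no particles or injection procedure, so your four groups will do.

Fit rearing, diet, sex and their interactions, with litter as a random effect. Within each diet and sex, subtract the normally reared mean from the separated mean. Report the difference between the two diets' separation effects with its confidence interval, because significance on one diet alone does not show that they differ.

Confirm depletion from your counts, and check whether the inhibitor changed performance in normally reared rats. If the deficit shrinks because separated rats improve, you have support for microglial involvement, with the usual qualification that these inhibitors also affect other macrophages.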